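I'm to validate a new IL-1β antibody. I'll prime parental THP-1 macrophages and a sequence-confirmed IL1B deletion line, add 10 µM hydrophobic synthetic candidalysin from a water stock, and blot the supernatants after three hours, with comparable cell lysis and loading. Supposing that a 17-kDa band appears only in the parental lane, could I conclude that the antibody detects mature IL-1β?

A hydrophobic peptide in water makes me pause, because undissolved material can both lower the effective dose and stimulate phagocytes itself. Candidalysin prepared this way can look weak and give NLRP3-dependent IL-1β, probably through microparticles. Reports conflict, so anyone studying its mechanism should use neat DMSO, try about 1 µM and below, and check for particles.

To mislead me, though, that effect needs a conclusion about potency or about what triggered release. Mine concerns the identity of a band. Particles may well be present, but IL-1β is the same protein whichever stimulus releases it, and the deletion line can't make it.

I'll use the water stock as planned, and run the two lines side by side. A 17-kDa band confined to the parental lane would support the antibody's recognition of mature IL-1β.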